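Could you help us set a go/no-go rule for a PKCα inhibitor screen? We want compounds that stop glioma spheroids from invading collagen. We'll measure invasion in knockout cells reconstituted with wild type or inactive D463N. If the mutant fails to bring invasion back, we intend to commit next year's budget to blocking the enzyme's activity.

That rule could fund the wrong screen, because D463N may lose functions besides catalysis. Equally inactive PKCα mutants can behave differently, though reports vary between laboratories, so check in your spheroids.

Add D463H and empty vector, and equalize the proteins near native abundance. Give priority to the mutant whose PMA-induced dephosphorylation and degradation resemble wild type's. Rescue by either means invasion can proceed without catalysis, although overshooting wild type could signal a bypass. If both fail, measure ATP binding, then try acute inhibition, which can itself alter conformation. Hold the budget until this comparison is done.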